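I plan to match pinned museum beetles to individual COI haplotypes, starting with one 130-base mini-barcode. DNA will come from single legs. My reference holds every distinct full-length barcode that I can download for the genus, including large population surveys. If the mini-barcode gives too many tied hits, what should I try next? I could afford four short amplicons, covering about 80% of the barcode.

Before ordering, notice that you want to pick one complete record using fragments, from a set with many minor variants. In such sets, added fragments remove most competitors without necessarily removing the last one. Any variant whose sole difference sits in an unread stretch remains a perfect match.

Population surveys tend to contribute haplotypes a base or two apart, and you would leave a fifth of the barcode unread. I suspect that four amplicons would give you much shorter lists, but fewer single answers than the coverage suggests. You could use up irreplaceable legs and still have ties.

Bacterial 16S shows how large the gap can be. Six error-free amplicons over 80% of that gene make only about 40% of unclustered Greengenes sequences unique, where V4 alone manages about 20%. Your rate could be higher or lower, so calculate it next.

Run in silico PCR on your whole reference, allowing about two mismatches per primer. Remove primers and any bases your reads won't reach. Group haplotypes that agree in every region, treating non-amplification as a separate state, and count those that amplify and sit alone. Repeat as you add each amplicon. This should show which primers are worth buying. If the haplotypes you care about remain tied, target the positions that separate them, or report them as groups.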